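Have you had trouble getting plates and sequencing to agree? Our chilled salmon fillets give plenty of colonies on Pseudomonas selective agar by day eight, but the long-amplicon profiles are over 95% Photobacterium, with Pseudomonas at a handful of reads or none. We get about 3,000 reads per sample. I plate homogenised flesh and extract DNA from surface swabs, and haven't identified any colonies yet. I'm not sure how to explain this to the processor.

This kind of disagreement is common in chilled fish, and both results may be right. Selective agar can reveal a small minority, whereas sequencing reports shares of the total. If Pseudomonas were at 10,000 CFU/g among 10 million bacteria per gram, you'd get plenty of colonies but expect only about three reads in 3,000, and sometimes none. Photobacterium often dominates salmon, particularly in vacuum or modified atmosphere packs, and its many rRNA operons inflate its share further.

However, your reads alone can't show that Pseudomonas is rare. Long 16S-ITS-23S workflows can miss an abundant genus, Pseudomonas included, even while detecting it in other samples, which also inflates everything else. This varies between labs, so check yours by running short-read 16S or genus-specific and total bacterial qPCR on the same DNA, with a known positive and blanks.

Another possibility is that some colonies aren't Pseudomonas, since Shewanella, Aeromonas and Serratia can grow on these agars. Identify 10 to 20 colonies covering the different appearances by MALDI-TOF or Sanger 16S, as an oxidase test won't separate them all. You're also comparing flesh with surface, which can carry different communities, although I'd expect the surface to favour Pseudomonas if anything.

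Next time, use one homogenate for both plating and DNA extraction, from three to five fillets. Take 25 g in 225 ml of chilled peptone saline and spread dilutions on your selective agar (25 °C for 48 hours) and on Long and Hammer agar with 1% salt (15 °C for five to seven days). Avoid pour plates and 30 °C incubation, because the Photobacterium species that spoil fish are heat sensitive and easily missed.

Then divide the confirmed Pseudomonas count by the total. If it's around 1% or less, the methods broadly agree. If it's 10% or more, suspect losses in extraction, PCR or analysis. Check your primers against Pseudomonas, classify the unfiltered reads and sequence a mock community containing your own isolates.

You could tell the processor: "The plates count one selected group, while sequencing estimates proportions and can miss some bacteria. Photobacterium dominates the sequencing results at day eight, and the plates show presumptive Pseudomonas, whose identity and share we are confirming. Both can spoil salmon, so shelf life should be judged on counts of both alongside sensory checks."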